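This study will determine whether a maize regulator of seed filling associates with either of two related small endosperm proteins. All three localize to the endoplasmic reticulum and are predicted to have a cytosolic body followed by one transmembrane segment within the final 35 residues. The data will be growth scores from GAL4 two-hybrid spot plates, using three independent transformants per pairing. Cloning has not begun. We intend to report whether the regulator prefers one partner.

Growth scores arise when bait and prey bring the GAL4 domains together at a reporter gene. Tail-anchored fusions can do this selectively, by a route that remains unknown. Their anchor regions may mediate or position binding, so scores from soluble domains alone could wrongly exclude both partners.

The primary analysis will therefore use full-length proteins with N-terminal fusions and native stop codons, in both orientations. The secondary analysis will truncate either or both proteins immediately before the helix. Histidine and adenine selection will be reported separately, with adenine regarded as more stringent.

A positive call will require growth absent from both empty-vector controls and pairings with an unrelated tail-anchored ER protein. Preference will be judged between intact partners with verified expression.

Loss of growth with an expressed truncation will be classified as anchor-region dependence, without inferring helix contact or overturning the primary result. Growth of double truncations will indicate that cytosolic domains suffice. Because this approach has limited validation, negatives will be considered inconclusive, and positives will undergo co-localization and reciprocal co-immunoprecipitation in maize cells.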